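A cold binding assay is meant to show whether an inhibitor stops a virus attaching to cells. With cytomegalovirus, binding can appear untouched on ice although fewer particles are retained at 37 °C. Possibly the assay captures first contact and misses the firmer grip that follows.

A fluorescent reporter is meant to identify genetically corrected cells. Given its own promoter, it can mark many that produce almost no corrective protein, perhaps through interference with the native promoter. Both methods register arrival, and are read as showing what comes after it.

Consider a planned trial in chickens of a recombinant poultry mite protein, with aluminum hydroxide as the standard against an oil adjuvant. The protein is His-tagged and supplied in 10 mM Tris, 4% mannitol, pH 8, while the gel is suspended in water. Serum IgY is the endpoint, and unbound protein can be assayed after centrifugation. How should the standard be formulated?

The handiest criterion again measures arrival, which can be complete even when subsequent events go badly. Protein on the gel resembles the tethered virus or the glowing cell, while IgY requires much more. Selecting on binding could thus yield a weak standard and exaggerate the oil's merit.

Unlike the other cases, this one needs animals to settle it. It also has a specific suspect. In mice, influenza stem protein adsorbs well to alum in low salt but immunizes much better at near-physiological ionic strength. Whether that extends to this antigen in birds must be checked.

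Prepare the supplied buffer with and without 140 mM NaCl, correcting for the gel's volume. Verify epitopes and adsorption, without rejecting 70–80% binding. Give three antigen doses over a hundredfold range with equal aluminum, and make the formulation with the best IgY response the standard.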